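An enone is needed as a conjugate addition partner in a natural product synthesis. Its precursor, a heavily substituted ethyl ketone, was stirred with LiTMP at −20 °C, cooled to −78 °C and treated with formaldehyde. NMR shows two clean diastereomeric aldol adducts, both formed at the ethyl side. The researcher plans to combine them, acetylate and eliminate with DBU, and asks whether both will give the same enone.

Both will give the same product. Enolizing a complex ethyl ketone above −30 °C can lead to roughly a quarter Z enone, but E/Z isomerism requires two different substituents on each alkene carbon. The aldehyde supplies the β-carbon, and formaldehyde leaves it with two hydrogens. Elimination also removes the α-stereocenter that distinguishes these adducts, so only one enone results.

Pool them, acetylate with acetic anhydride and DMAP at 0 °C, and eliminate with DBU, quenching with pH 7 buffer once the acetate is consumed. No colder repeat is needed.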